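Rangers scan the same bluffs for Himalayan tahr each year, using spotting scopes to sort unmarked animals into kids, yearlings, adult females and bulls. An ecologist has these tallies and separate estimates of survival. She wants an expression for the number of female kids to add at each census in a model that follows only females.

Suppose rangers encounter K kids, A adult females and Y yearlings of each sex. They mistake an unknown, varying number M of yearlings for adult females. The usual ratio, K / (A + M), therefore runs low despite the separate yearling tally.

Adding the recorded yearlings cancels the error: (A + M) + (2Y − M) = A + 2Y.

So calculate R = kids / (recorded adult females + all recorded yearlings), and model female kids as 0.5 × R × (A + 2Y) at that same census. Yearling females enter twice, without breeding, because they also stand in for equally numerous males.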